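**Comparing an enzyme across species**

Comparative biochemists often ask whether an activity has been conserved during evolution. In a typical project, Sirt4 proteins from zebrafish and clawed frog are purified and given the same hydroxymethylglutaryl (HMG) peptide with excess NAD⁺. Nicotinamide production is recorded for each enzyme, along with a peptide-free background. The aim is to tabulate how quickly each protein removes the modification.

The customary treatment equates net nicotinamide with deacylated peptide, but this also counts NAD⁺ that was merely hydrolyzed. Although HMG peptide is a good Sirt4 substrate, it promotes cleavage of the cofactor without always losing its acyl group. The productive share can be around two fifths, making the apparent rate some 2.5 times the true one. Background subtraction leaves the error intact because the peptide itself induces the side reaction.

That proportion is not well established and cannot be assumed for every species. Each enzyme needs its own calibration. Take aliquots at both ends of the recorded interval and add one volume of 0.5% trifluoroacetic acid. Quantify substrate and product chromatographically against standards, correct for dilution, and calculate:

f = deacylated peptide formed / net nicotinamide released

Once f proves steady over the times and concentrations used, tabulate f × nicotinamide release rate. Include the acetyl peptide as a control, expecting a value near 1. Without this calibration, an apparent species difference in deacylation could simply be a difference in wasted NAD⁺.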